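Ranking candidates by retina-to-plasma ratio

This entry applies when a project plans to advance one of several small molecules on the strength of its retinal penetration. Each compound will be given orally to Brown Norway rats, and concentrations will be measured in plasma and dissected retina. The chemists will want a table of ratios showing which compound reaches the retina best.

1. Fix study eyes before dissection, allowing 90 minutes at room temperature in 2 mL of 10% neutral buffered formalin. This frees the retina of nearly all pigment epithelium and choroid. Direct dissection seems to leave more attached, and carryover rewards melanin binding in the ranking.
2. Clear away the anterior tissues and vitreous, lift the retina, remove dark spots and discard heavily marked pieces. Just 1% of a neighboring tissue that is 100 times richer in drug doubles the ratio.
3. For every compound, take about three dosed rats of this strain and process one eye fixed and one fresh, leaving the posterior layers joined. Compare weights and drug amounts, and measure drug in the used fixative. The bias varies by compound: in pigmented rats, expect posterior dexamethasone to read roughly a third low and levofloxacin to hold steady.
4. Tabulate ratios from fixed retinas with each compound's bias. Mark them approximate, because step 3 can miss changes limited to retina.
5. Advance a compound whose lead clearly exceeds those biases. Otherwise, treat the leaders as tied and choose on potency and safety.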